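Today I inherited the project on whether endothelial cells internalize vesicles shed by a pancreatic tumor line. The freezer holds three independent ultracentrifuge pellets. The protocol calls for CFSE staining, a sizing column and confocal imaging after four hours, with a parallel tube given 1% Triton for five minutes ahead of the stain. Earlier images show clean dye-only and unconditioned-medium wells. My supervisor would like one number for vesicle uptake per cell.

The usual move is to subtract the Triton wells as background, but that assumes the treatment destroyed the particles and the column cleared the remains. Resistant vesicles and protein clumps both accept CFSE and elute early. I could get nearly identical dots in both conditions and subtract away real uptake. The clean wells are no reassurance, because they contain nothing shed by tumor cells.

So I will reserve some of each eluate for particle counts, fluorescence readings and electron microscopy. If membranes persist, I will try a greater detergent volume and more time. If I find fluorescent particles without membranes, I will try a density gradient. The evidence for this problem is narrow and its cause unsettled, so my own samples must decide.

Wells get matched volumes from matched input. Matching particle numbers would cancel the loss I am looking for. A dilution series will show whether that loss is detectable.

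My number will be 100 × (Triton − dye-only) / (untreated − dye-only), using above-threshold area, with an interval across pellets. If it stays high, I can claim only cell-associated labeled material.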